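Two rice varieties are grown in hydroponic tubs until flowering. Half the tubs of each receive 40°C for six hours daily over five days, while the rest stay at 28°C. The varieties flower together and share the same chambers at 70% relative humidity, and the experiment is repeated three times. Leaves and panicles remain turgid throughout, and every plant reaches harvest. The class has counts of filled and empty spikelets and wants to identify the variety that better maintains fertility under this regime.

Compare each variety's heated seed set with its own control, and choose the one that retains more.

Question 1: How should the counts be analyzed?

Answer: For each tub, calculate seed set as 100 × filled spikelets/total spikelets. Within each run, divide the heated mean by the control mean for each variety. Compare these ratios across runs, because spikelets on one plant are not independent replicates.

Question 2: When can a rice heat assay end up measuring resistance to lethal drying?

Answer: This can happen when young seedlings endure days of unbroken severe heat. Transpiration may exceed uptake even with roots in solution, so survival partly reflects water retention. Testing at both moderate and near-saturated humidity then helps to separate that from other protection.

Question 3: Does that concern change this analysis?

Answer: It does not, because these plants stayed turgid and none died. Flowering rice can lose fertility without wilting, and the ordinary comparison answers the question for this regime. Saturating the air could even do harm by reducing the cooling of the flowers.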